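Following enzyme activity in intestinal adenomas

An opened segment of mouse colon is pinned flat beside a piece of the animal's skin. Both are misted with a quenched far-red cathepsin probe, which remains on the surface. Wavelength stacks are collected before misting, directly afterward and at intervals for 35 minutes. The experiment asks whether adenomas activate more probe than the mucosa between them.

A quenched probe is dim but seldom dark, and its emission spectrum can change on activation. Unwashed tissue may therefore carry two distinguishable emitters. Modeling them as one makes probe settling into mucosal folds resemble enzyme activity, an error that varies with time and survives subtraction of the initial image.

Measure both forms on tissue. Freshly misted skin supplies the intact signature, and an adenoma at its maximum supplies the activated one. Remove the local autofluorescence from each. Together with untreated tissue and the bare support, these make a fixed library of four spectra, to be fitted to every stack by nonnegative least squares. Regional activation is the summed activated contribution, less its value before misting, divided by the area treated.

Such shifts have not been established for most probes. Verify that the normalized signatures differ more than repeated measurements, that skin registers as intact, and that an inhibitor suppresses the adenoma's rise. Dropping the intact signature from the fit shows its influence. Where separation fails, rely on a single dye signature, baseline subtraction and the inhibitor control.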